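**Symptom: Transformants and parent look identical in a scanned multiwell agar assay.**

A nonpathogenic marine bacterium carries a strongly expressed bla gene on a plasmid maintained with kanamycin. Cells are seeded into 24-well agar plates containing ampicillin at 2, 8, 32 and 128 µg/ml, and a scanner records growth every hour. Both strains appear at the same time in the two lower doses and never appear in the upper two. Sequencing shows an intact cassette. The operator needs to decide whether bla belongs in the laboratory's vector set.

**Possible cause:** The assay may have missed the conditions under which bla protects. A β-lactamase can give no advantage on ampicillin agar yet work with carbenicillin or in broth. Its useful range can span less than twofold, and frequent imaging cannot reveal what happens between fourfold doses.

**Remedy:**

1. Add carbenicillin to the assay. Prepare separate series of it and ampicillin at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with paired wells for the two strains and drug-free controls.
2. Duplicate the layout in liquid medium, which may need a different drug or dose.
3. Look for doses that leave the parent's well blank while the transformant grows. Where both first fail together, insert doses just below that step.
4. Try a promising dose on ordinary spread plates, using a new transformation and a no-DNA control, because crowded wells can overstate protection. Verify the plasmid by PCR.
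5. Record a separate verdict for each drug and medium.

**If nothing separates the strains:** Try a different β-lactamase gene. Carbenicillin does not rescue every marker in every host.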